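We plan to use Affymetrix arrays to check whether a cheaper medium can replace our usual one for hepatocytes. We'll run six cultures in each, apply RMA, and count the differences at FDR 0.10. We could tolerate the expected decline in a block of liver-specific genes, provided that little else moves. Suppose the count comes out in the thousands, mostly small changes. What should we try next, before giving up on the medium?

Look at the decline you're prepared to tolerate, because nothing is expected to rise and balance it. Methods that align whole samples work best when ups and downs roughly cancel. When they don't, the alignment probably drags constant quantities along too.

Your liver genes could thus give unrelated transcripts a slight offset in every culture on the cheap medium. The count would be inflated, and you might reject a usable product. A twofold cutoff would conceal many such hits, but their small p-values would still make the FDR adjustment too generous to the others.

RMA can leave an intensity-dependent skew that produces most of a list like that, so go back to the summarized log2 values. Plot the group difference against the group average with a lowess line, and see whether the hits follow a bend. Also plot each array against a reference made from each probe set's mean, trimming 25% from both ends.

If there is curvature, remove controls and rank the N remaining rows within each array. Drop the (N − 5000)/4 whose ranks vary most across all twelve arrays, re-rank, and continue for four rounds in total. Fit each array's M-versus-A lowess curve to the remaining 5,000, using span 0.25, and subtract it from every row. Check that the bend has gone, then count again.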